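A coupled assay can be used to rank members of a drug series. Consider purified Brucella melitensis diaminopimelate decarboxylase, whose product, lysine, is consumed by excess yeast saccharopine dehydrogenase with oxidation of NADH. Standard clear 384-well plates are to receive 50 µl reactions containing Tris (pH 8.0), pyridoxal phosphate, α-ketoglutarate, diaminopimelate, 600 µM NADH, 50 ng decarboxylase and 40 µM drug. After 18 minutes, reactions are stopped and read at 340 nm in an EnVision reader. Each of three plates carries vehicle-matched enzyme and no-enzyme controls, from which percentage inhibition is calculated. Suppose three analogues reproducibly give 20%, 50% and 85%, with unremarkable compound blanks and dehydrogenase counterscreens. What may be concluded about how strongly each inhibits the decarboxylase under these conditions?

My first thought is that 600 µM NADH is a lot to measure by absorbance. In a 1 cm cuvette it would read about 3.7, where stray light could flatten the response. That would compress the differences among wells with the most NADH remaining and make inhibition look stronger than it is.

But 50 µl in a standard 384-well plate gives a path of roughly 0.45 to 0.5 cm, so I estimate a starting absorbance of 1.7 to 1.9. Adding stop solution lengthens the path about as much as it dilutes the NADH, and the reaction only lowers the reading. Serious compression would require the reader to be flattening below about 2, which is within an EnVision's normal working range. Even slight curvature would only shift the percentages a little, without reordering them.

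Next I wonder whether the vehicle reaction could run out of NADH before 18 minutes, which would understate inhibition. Each well holds 30 nmol of NADH and about 1 pmol of enzyme, so exhaustion would take a sustained turnover of roughly 25 to 30 per second. At a plausible several to ten per second, a third or less would be used. It would also be obvious from enzyme controls reading near buffer background, and nothing described suggests that. The compound blanks and dehydrogenase counterscreens already address optical interference and inhibition of the coupling step.

I would therefore take the results as they stand. At 40 µM, the three analogues inhibit the decarboxylase by approximately 20%, 50% and 85% over the 18-minute reaction, making them the weakest, intermediate and strongest inhibitors under these conditions. The middle compound's IC50 is probably near 40 µM, with the first above it and the third below. Actual IC50 values, binding constants and mechanisms would need concentration series.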